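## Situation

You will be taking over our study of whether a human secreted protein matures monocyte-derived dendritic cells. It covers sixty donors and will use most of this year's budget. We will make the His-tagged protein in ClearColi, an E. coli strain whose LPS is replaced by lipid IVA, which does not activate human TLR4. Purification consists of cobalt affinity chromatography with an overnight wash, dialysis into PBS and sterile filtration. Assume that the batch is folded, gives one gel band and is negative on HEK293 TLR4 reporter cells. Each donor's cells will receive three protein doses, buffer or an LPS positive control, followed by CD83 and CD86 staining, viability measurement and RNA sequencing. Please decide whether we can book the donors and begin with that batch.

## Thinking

Sixty donors will give a very precise answer about whatever is in this tube, so what matters is whether a response could be credited to the human protein. Misfolding is excluded by assumption, and each donor serves as their own control. Dialysis should remove imidazole and most free cobalt. Ordinary endotoxin is well covered by the strain and the reporter result.

Those last two safeguards, though, address the same receptor. They are sufficient when TLR4 is the only way the responding cells can notice bacteria. I know that monocyte-derived dendritic cells also carry TLR2, and that bacterial lipoproteins acting through it raise CD83 and CD86. ClearColi has altered LPS but still makes lipoproteins. HEK293 cells have little functional TLR2, so the TLR4 reporter could stay silent on a strongly stimulatory batch.

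Would purification remove them? An overnight wash helps, but no detergent or second separation is described, and hydrophobic contaminants can travel with the protein. They can remain through dialysis and pass a sterile filter. A single band does not reassure me, since active amounts can be far below gel detection.

Would the study itself reveal the problem? A contaminant would rise with protein dose, be absent from buffer and reproduce across donors. Sequencing would show an inflammatory program that I could easily accept as real maturation. I don't know that this batch is contaminated, but the risk is substantial, and the design would spend the budget without detecting it.

A mock purification could miss material carried by the protein itself, so I would rather test the actual batch. I will run it on TLR2 reporter cells alongside their parental line. Because the protein could be a true TLR2 ligand, I will also compare it with a small mammalian-expressed lot on dendritic cells from three donors.

I am not booking the sixty yet. If the reporter is negative and the two preparations behave alike, we begin with this batch. If activity belongs only to the bacterial preparation, I will set it aside and reassess the study using mammalian protein.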